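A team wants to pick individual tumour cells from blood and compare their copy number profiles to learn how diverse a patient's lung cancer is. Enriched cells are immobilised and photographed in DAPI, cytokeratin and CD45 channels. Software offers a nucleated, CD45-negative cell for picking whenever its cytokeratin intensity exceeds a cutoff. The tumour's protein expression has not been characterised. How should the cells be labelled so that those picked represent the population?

Signal is proportional to N × f, where N counts bound primaries and f is fluorescence per primary. Pooling clones raises N only as far as available cytokeratin allows, so direct conjugates can leave nine-tenths of cytokeratin-poor cells unpicked, potentially understating diversity. Therefore raise f: apply unlabelled IgG1 primaries, wash, and let several Alexa Fluor 488 anti-IgG1 secondaries bind each. Leukocytes must gain no green signal, so CD45 needs another subclass, such as IgG2a clone 5B1. When N is zero, nothing helps. Verify the gain using dim spiked cells.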